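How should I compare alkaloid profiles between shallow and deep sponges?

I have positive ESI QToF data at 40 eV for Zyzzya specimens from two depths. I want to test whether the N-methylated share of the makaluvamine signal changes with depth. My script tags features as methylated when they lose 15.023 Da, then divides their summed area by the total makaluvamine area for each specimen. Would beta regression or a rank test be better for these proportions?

Rebuild your methylation tags before fitting either model. Methyl-free makaluvamine I also loses •CH₃ and CH₄, apparently through core rearrangement, so your numerator can include unmethylated material at any mass tolerance. That could create or conceal a depth effect.

Correct mass bias using known compounds, then check the class. HCN and CH₃NO losses suggest unbranched makaluvamines. Tag a feature as putative N-methyl if its precursor and core fragments both gain 14.0157 Da over the unmethylated parent (core m/z 202.0975 versus 188.0818), or if it matches an N-methyl reference spectrum. Allow 77.9105 Da per retained bromine, and consider O-methyl, S-methyl and side-chain carbons. Features supported as methyl-free are putatively unmethylated despite any methyl loss. Keep the remainder unassigned.

These criteria have limited support, so verify that they distinguish makaluvamine I and A standards on your system.

Now recalculate each specimen's share twice, with unassigned area excluded from and then included in the numerator. A rank test is reasonable for two groups of independent specimens. Report whether your conclusion survives both calculations.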